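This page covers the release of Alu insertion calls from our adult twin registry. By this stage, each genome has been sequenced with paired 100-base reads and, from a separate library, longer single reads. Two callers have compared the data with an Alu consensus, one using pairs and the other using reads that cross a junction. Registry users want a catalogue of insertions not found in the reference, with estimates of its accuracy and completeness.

1. Reject any Alu call lying in or within 200 bp of a 7SLRNA annotation, whichever caller made it. Alu evolved from 7SL RNA and still resembles it, but RepeatMasker labels 7SL as srpRNA, so masking SINE/Alu leaves it exposed. Even a handful of these errors can distort a list of disrupted genes, because genuine coding insertions are very rare.

2. Reject pair-only calls within one fragment length on either side of any reference Alu. Take that length from the library itself, beginning with a high percentile. Ordinary fragments in the tails of the distribution appear discordant and place false insertions hundreds of bases out, past any small pad meant for breakpoint error.

3. Keep a read-pair call only with at least two fragments on its left and two on its right, because stray pairs are weak evidence.

4. Spare calls with uniquely anchored split reads from step 2. Their evidence is independent of fragment size, and the wide mask covers much of the genome. This holds for long reads. For short ones, validate calls next to reference Alus and apply a narrow mask if artifacts remain.

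5. Leave unrelated repeat families alone, since masking them sacrifices real insertions.

6. For each caller, chart call density against distance to the nearest Alu and nearest 7SL. Set each pad where the excess ends, and record how many known insertions it costs. The 200 bp figure rests on little evidence, and neither width is an established optimum.

7. Measure false discovery by PCR on randomly chosen calls from each caller, aiming for a few percent. Assay gene-interrupting calls as their own group, because random picks can overlook an uncommon artifact.

8. Report each caller's sensitivity as the fraction of the other's validated calls it recovered. Combine them as 1 − (1 − s1)(1 − s2). This assumes independent data, so reusing reads would flatter the result.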